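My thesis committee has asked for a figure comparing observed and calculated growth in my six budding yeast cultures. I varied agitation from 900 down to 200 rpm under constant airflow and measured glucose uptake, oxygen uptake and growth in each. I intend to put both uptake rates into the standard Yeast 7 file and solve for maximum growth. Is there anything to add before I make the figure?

That figure would probably overstate growth in your slowly stirred cultures. When glucose uptake is high relative to oxygen, Yeast 7 gains growth from an unrealistic loop involving unsupported mitochondrial aspartate transport.

Keep both measured uptakes, and give that reaction, r_1117, bounds of (0, 0) in all six calculations. Plot the errors against the glucose-to-oxygen ratio before and after. Should the high end still overshoot, minimize total absolute flux at optimal growth and examine surviving loops for undocumented reactions. Consider ATP maintenance only then, as changing it removes no faulty reaction.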